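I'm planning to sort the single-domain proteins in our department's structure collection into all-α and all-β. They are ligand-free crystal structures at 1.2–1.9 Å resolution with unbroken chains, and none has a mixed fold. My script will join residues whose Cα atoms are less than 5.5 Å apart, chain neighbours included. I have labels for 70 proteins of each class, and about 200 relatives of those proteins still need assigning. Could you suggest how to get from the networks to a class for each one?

Most people would begin by calculating mean degree and mean clustering and fitting a simple classifier, and that is the right approach here. These averages overlap between the two classes when Cα networks are built at the customary 7.0–8.5 Å. Your script uses 5.5 Å, where they separate, so you can proceed with the networks as planned.

1. Build one undirected network per protein. Make each residue a node, count each linked pair once, and keep the links between consecutive residues.
2. Count the residues, N, and the links, E. The mean degree is k = 2E/N, since every link contributes to the degree of two residues.
3. For each residue, find its degree d and the number of links t among its neighbours. Its clustering is 2t/[d(d−1)], the fraction of its neighbour pairs that are themselves linked. Use the usual convention of zero for a residue with fewer than two neighbours.
4. Average those values over the residues to obtain C. Each protein is now described by two numbers.
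5. Fit a logistic regression to the 140 labelled proteins, coding all-α as 1 and all-β as 0. The model is p = 1/[1 + exp(−(b₀ + b₁k + b₂C))], where p is the probability of all-α. Roughly 50–80 examples per class is workable, so your 70 will do.
6. Calculate k and C for the unlabelled proteins with the same script, and put them into the fitted model.

For clean, high-resolution structures like yours, expect about nine in ten assignments or more to be correct. Call each protein all-α when p exceeds 0.5 and all-β otherwise, and enter the class in your collection together with k, C and p.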